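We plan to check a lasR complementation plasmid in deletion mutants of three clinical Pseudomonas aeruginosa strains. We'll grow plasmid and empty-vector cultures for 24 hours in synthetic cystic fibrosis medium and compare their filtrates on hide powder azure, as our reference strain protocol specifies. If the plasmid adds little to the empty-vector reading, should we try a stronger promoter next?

First ask whether your readout can be satisfied without the thing you're restoring. If a second mechanism already delivers the outcome, neither removing nor replacing the first will do much. In yeast two-hybrid work, active and dead kinases can both support growth even where phosphorylation matters, probably because either can physically link the binding partners.

Your empty-vector strain is like that dead kinase. It may digest hide well, conceivably using proteases that LasR doesn't regulate. You would then underestimate rescue and discard a working construct.

Although the reason is unproven, hide powder can fail to separate clinical lasR mutants from their parents while separating a reference pair. Before recloning, compare parent, empty-vector mutant and complemented mutant on casein and elastin. Equalise filtrates for harvest density, use 30 µL per disk on milk agar and 100 µL per 10 mg of Elastin-Congo Red, and calibrate with parental dilutions. The empty-vector mutant should be low on both, and a working plasmid should bring both back towards the parent.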